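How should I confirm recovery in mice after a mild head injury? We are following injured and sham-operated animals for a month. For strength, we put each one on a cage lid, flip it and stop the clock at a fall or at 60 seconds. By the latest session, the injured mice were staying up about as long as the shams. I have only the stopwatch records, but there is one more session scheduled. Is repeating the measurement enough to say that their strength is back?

No, because the mice may have found another way to stay up. A lid has plenty of holds and never makes them move, so an impaired animal can wait out the clock with its back feet hooked and its tail around a bar. Even a large cohort with matching times could have a considerable deficit. I would use the last session this way.

1. Film the lid test so that you can see the paws and tail. Alongside latency, score time moving, hooking and wrapping, and compare injured mice with shams.
2. Have a harder task ready. Different holding styles or widespread maximum scores would call for it, and you have no spare session for a pilot.
3. Secure a metal rod of 3 mm diameter, about 90 cm long, between two posts. Put it roughly 60 cm above padding. The mice must be unable to walk on top.
4. Let each mouse take hold, release it and time it until it falls or 60 seconds pass. Do this three times.
5. Note whether it brings its hind paws up, moves along and gets to a post. Expect healthy mice to inch along upside down and impaired ones to hang by their forelimbs. Mark reaching a post as success, or your quickest escapers will look weak.
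6. Analyze the three trials separately, because shams may improve after the first while injured mice do not. Welch's test allows for unequal variances. If successes are common, treat them as censored instead.
7. Make sure that most shams cope after practice and that the timing differences match the videos. Cross-check with foot slips on a beam. A good rotarod score would not rule out impairment.

The support for this comes from one genetic model, with compensation described only qualitatively, so your own footage matters. The rod also needs coordination and trunk control and does not isolate muscle force.

If you end up with lid times alone, say that they did not differ, that compensation or the cutoff could mask weakness, and that recovery of strength is still undetermined.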